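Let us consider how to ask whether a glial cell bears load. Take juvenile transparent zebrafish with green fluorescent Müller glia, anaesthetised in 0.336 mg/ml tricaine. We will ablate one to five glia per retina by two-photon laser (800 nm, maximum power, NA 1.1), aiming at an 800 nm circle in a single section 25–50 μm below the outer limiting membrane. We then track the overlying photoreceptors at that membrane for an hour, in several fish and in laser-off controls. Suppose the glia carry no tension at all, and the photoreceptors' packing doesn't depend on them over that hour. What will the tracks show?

With no tension to release and no dependence of packing on the glia, any local movement would have to come from something else the laser does. The laser-off fish share the anaesthesia, mounting and drift, but they receive no intense light or injury, so those are the effects I cannot assume will cancel.

I first wonder whether the beam could destroy the overlying photoreceptors, leaving a hole that mimics relaxation. At NA 1.1, the light cone is tens of micrometres in radius at 25 μm from the focus, against a focal spot below a micrometre. The intensity there is roughly thousands of times lower, and two-photon excitation falls with its square. Pigment could absorb the unfocused light and heat up, but transparent fish largely remove that route. Direct damage at the membrane therefore seems unlikely.

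Next I consider whether the deep wound itself could move the surface. Maximum power can produce a bubble and damage beyond the 800 nm target, followed by swelling or collapse. However, displacement around a small volume change falls roughly with the square of distance. Even complete collapse of a region 3 to 5 μm in radius would, as a rough estimate, shift tissue 25 μm away by a few tenths of a micrometre at most, well below the spacing between cones. A substantial shift would need a much larger lesion, which should be evident in the image stacks.

I therefore expect the tracks to show shared drift, perhaps some tilt, and small tracking jitter, much like the laser-off controls. Once whole-eye motion is removed, the photoreceptors should keep their neighbours and spacing, with local strain near zero and no consistent movement towards or away from the ablated site, even though the targeted glia lose their fluorescence.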